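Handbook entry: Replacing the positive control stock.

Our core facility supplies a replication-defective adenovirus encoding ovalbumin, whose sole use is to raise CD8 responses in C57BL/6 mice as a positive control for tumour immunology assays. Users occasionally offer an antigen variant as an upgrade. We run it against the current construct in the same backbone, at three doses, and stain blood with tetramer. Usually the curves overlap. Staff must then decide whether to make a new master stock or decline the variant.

Decide from the titration you have. Overlapping adenoviral curves can mislead when an antigen is being chosen for another platform or for people. A strong vector may hide a variant's advantage, perhaps because each transduced cell makes plenty of antigen however far the stock is diluted. Such projects need a comparison in a weaker format. Our reagent is only ever used as an adenovirus in these mice, so the titration measures exactly the performance we need.

1. Write down the gain that would justify a new stock, such as twofold. Fixing it before analysis prevents small fluctuations from being promoted to improvements.
2. Verify that both preparations were dosed in infectious units measured by the same assay. Unequal titres can imitate or cancel a difference between antigens.
3. Verify that the comparison included the facility's working dose, route and sampling day, because the conclusion applies to the conditions tested.
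4. Check group sizes against n ≈ 16(s/log10 F)², with s the standard deviation of log10 responses and F the chosen gain. For example, s = 0.3 and F = 2 call for about 16 mice per construct. Much smaller groups often leave the question open.
5. Calculate the ratio of geometric mean responses, variant over current, with its 95% confidence interval at the working dose. The interval shows how much benefit remains plausible.
6. Decline the variant if the upper limit falls below your threshold. Repeat the same experiment if the interval is too wide, and confirm any apparent win with a fresh preparation, since batches vary.
7. Record a tie as "no worthwhile gain in this vector in C57BL/6 mice", so that later readers know its scope.

Do not commission mRNA, protein or human dendritic cell work. No outcome from those experiments would change which stock serves this purpose.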